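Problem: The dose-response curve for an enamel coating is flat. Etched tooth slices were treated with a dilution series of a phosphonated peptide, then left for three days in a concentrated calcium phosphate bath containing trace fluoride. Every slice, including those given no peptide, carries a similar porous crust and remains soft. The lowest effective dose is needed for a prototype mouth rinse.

Likely cause: The bath is probably throwing down mineral independently of the surface. At strong supersaturation, this can obscure templating at every dose, so adding more peptide or refitting the curve is unlikely to help.

Remedy: Move the series into artificial saliva and lengthen the run to around six days.

1. Log the formulation and test it without teeth for 24 hours at 37 °C. Sediment or increasing extinction at 405 nm calls for less calcium, less phosphate or a lower pH, followed by another test.
2. Include zero-dose and unmodified-peptide slices. Little should grow on either.
3. Refresh daily, collecting slices halfway through and at the end.
4. Obtain nanoindentation hardness and plot (treated − etched)/(sound − etched) against dose.
5. Select the lowest dose that meets your recovery target and shows oriented crystals continuous with enamel in cross-section.

Limits: This remedy has only narrow in vitro support. Verify it by running the highest and zero doses in both baths. A flat curve in saliva may reflect an inactive coating.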